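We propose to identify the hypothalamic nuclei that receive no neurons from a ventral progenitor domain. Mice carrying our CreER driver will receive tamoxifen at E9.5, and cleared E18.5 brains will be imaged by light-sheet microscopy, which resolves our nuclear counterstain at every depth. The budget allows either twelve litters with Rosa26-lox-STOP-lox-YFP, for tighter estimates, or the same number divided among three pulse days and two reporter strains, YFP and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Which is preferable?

Poor imaging of deep tissue would be most reviewers' objection, but the counterstain is resolved throughout. My concern is that the aim is a claim of absence, made with a method of unknown coverage. A tracer reveals only those cells whose ancestors it caught and in which it remains active. Any class failing either condition is missing from every specimen, so replication makes the gap more convincing without making it more real.

With one pulse and YFP alone, a nucleus whose founders expressed the driver earlier, or whose neurons express YFP poorly, would be dark in all twelve litters. You would overstate the territory that this domain fails to supply.

There is a precedent in ROSA26R lacZ maps, where an unstained region does not demonstrate a lack of descendants. That reporter labels most adult forebrain neurons given a good driver, so recombination is the first suspect. Yet qualitative evidence suggests that it misses some neurons of Fgf8-CreER and Fgf17-CreER lineages, for reasons unknown. Other laboratories' results are mixed, and your Rosa26 allele may be unaffected, which you should establish directly.

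I recommend the divided design. First compare E8.5, E9.5 and E10.5 pulses with YFP, confirming that progenitors are efficiently marked before these neurons are born. Tau cannot do that job, as it misses progenitors. Then compare the separate reporter crosses at E18.5, matching tamoxifen and anatomical planes. Treat nuclei labeled only by Tau as probable YFP false negatives, and describe those dark in both as having no contribution detected with this driver, schedule and pair of reporters.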